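A host-range survey is meant to tell you which worms a parasite can infect. Use spores from the freezer, and they may infect your usual host yet miss a barely susceptible species. Storage probably weakens them, whether by freezing or by age.

Now think of cells secreting the signalling protein Wnt3a, some of which rides on a serum carrier. Preheat the serum and that complex dwindles, probably through carrier damage, while large Wnt assemblies persist. In both cases, what survives routine handling hides what has gone.

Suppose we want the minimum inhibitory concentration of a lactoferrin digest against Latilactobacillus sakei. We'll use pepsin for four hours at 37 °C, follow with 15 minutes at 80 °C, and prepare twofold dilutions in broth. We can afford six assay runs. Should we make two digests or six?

Before you count replicates, notice that every one passes through the same temperature treatment, so any loss is common to them all. Some inhibition may remain, just as some infectivity and some Wnt do, and you'll measure an understated potency very precisely.

Heating can weaken this digest roughly twentyfold against this species, on limited evidence. Yes, its peptide lactoferricin withstands heat, but the activity may rest on other fragments.

So make three digests and split each. Heat one half, and stop the other with 1 M NaOH to a stable pH 8.0. Match final pH and salt. Divide the heated inhibitory concentration by the unheated one: a consistent four or more suggests real loss. Base your potency estimate on the unheated halves.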